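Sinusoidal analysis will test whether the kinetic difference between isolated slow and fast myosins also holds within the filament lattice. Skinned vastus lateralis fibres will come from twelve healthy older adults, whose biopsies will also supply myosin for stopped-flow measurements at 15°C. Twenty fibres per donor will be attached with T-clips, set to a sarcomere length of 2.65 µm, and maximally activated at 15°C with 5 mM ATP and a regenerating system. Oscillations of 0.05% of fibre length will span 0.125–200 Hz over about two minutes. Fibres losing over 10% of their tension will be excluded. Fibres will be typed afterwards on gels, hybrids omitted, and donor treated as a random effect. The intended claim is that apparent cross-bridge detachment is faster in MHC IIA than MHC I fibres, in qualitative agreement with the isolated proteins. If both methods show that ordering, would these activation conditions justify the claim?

The claim asks only for an ordering, so I need to consider whether anything in the activated fibre could create or reverse a difference that is normally severalfold. Modest shifts in the absolute rates would not threaten it, and using 15°C for both methods removes the difficulty that the isoforms may respond differently to temperature.

Detachment requires ADP to leave and ATP to bind. Could the fibre's core run short of ATP, or accumulate ADP, over two minutes? With 5 mM ATP, regeneration and the low turnover of cool human muscle, I expect little of either. Any shortfall would also be greater in IIA fibres, which consume ATP faster, and would slow them towards type I. That would narrow the predicted difference.

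The regenerating system, presumably creatine phosphate and its kinase, does leave phosphate behind with every turnover, and more will build up in the faster fibres. Phosphate lowers force and speeds the apparent rate of force generation, so here a bias could favour my hypothesis. However, it diffuses out of a single skinned fibre within seconds, limiting the buildup, and its main effect is on the slower, work-producing part of the response, whereas detachment is estimated from the faster part. It might alter the ratio somewhat, but I cannot see it manufacturing a severalfold separation.

Compliance at the clips could distort the rates, but both types are mounted alike and set to the same sarcomere length. The oscillation amounts to about 0.7 nm per half-sarcomere, small enough for a nearly linear response, and the frequency range is wide enough for both types. The tension criterion limits rundown, gel typing keeps hybrids from blurring the groups, and the donor effect prevents me from treating 240 fibres as independent people.

If both methods put IIA ahead of I, I would be confident in claiming faster apparent detachment in qualitative agreement with the isolated proteins. That wording already allows for cross-bridges bearing strain in the lattice that they never feel in solution. I would run the experiment as designed.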